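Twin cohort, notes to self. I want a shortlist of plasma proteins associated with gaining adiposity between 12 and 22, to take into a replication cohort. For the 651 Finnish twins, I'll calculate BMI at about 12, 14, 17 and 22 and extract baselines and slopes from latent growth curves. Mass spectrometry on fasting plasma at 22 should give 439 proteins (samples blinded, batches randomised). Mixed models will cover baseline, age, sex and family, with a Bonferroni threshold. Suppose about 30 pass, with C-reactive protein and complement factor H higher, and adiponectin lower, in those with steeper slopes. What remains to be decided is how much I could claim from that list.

Let's picture one of these proteins on the morning of sampling. It is released by liver or fat in response to the body's present condition, circulates for hours to days, and then waits in a tube. C-reactive protein could be responding to a cold, but all three proteins tolerate ordinary handling well. To create our pattern, infections or delays would have to track ten-year BMI slopes. That is unlikely, and randomised batches protect the measurement step, so we mostly expect added noise.

The molecule also has no memory of adolescence. At a given baseline, a steeper slope means a higher BMI at 22, so we cannot readily separate having gained weight from being heavier now. That probably explains much of the signal, but it does not make the associations false or spoil a shortlist. BMI includes lean growth too, although higher C-reactive protein and factor H with lower adiponectin fit adiposity well.

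We can therefore claim about 30 proteins at 22 associated with steeper BMI gain since 12, adjusted for baseline, age, sex and family, and take them into replication with directions and models fixed beforehand. We should expect somewhat smaller effects there, and make no claim that they predict gain, cause it or are independent of current BMI.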